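**Include surfactant in contact insecticide assays**

A lipophilic insecticide can look inactive against adult psyllids when applied without surfactant, so a solvent-only screen can discard a working compound. Adding 0.01% Tween-80 raises its potency more than tenfold by topical droplet and more than a hundredfold as a leaf residue. Include it from the start, because even much higher doses can fail without it.

Tween-80 may improve spreading and uptake on waxy surfaces, or it may keep the compound from crystallizing as droplets dry. The advice is the same either way.

**Topical assay**

1. Bring 100 µL of Tween-80 to 10 mL with absolute ethanol, then dilute a hundredfold in ethanol to make the 0.01% vehicle.
2. Dissolve the compound in this vehicle at 1.5 mg/mL, which gives 300 ng per 200 nL. Make four serial threefold dilutions in the same vehicle.
3. Apply 200 nL to each chilled adult's abdomen, using ten insects per dose in each of three cohorts.
4. Score at 24 hours and fit the dose–response curve.

**Leaf assay**

Dilute a DMSO stock into water containing 0.01% Tween-80, keeping DMSO at 0.1% throughout. Treat citrus leaves with 10 ng/cm² of compound, let deposits dry for 24 hours at 25 °C and confine insects on them. Score intoxication and death separately at 24, 48 and 72 hours. Even with surfactant, expect it to take about two days for half the insects to be moribund or dead at this dose, so counting only first-day deaths misses activity.

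**Controls**

Give controls the same vehicle, including Tween-80, and expect mortality below 10%. Correct mortality as (T − C)/(1 − C), where T and C are the treated and control proportions dead.

**How far it holds**

The benefit is established for VU041 in adult Asian citrus psyllids, where you can simply adopt the recipe. Flonicamid reportedly behaves similarly, but lipophilicity alone may not predict which compounds need surfactant, and 0.01% is not necessarily optimal. Formulated products usually contain adjuvants already, and injected doses bypass the cuticle.

If you work with another compound or insect, run a moderate and a high dose with and without Tween-80 in one cohort, each against its own vehicle control. Keep it if it improves kill, omit it if both preparations work equally well, and lower or replace it if it kills controls.

If a compound still fails, another carrier or injection is a reasonable next thing to try. By default, put 0.01% Tween-80 in every dose and control, report the vehicle with each potency estimate, and never call a compound inactive from a surfactant-free contact assay alone.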